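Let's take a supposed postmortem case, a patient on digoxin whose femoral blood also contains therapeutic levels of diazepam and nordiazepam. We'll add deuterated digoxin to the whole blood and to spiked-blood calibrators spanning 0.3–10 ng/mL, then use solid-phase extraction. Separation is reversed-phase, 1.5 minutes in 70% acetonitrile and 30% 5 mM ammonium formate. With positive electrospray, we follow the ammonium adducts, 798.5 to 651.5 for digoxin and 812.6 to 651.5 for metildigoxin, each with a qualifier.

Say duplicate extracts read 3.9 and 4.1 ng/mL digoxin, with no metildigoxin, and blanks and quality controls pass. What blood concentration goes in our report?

Following the digoxin from tube to detector, you could lose some to blood cells, the cartridge or sodium adducts. Once equilibrated with the whole blood, though, the deuterated standard shares those losses, and your blood calibrators take the same route, so the ratio holds.

With so short a run in 70% acetonitrile, diazepam and nordiazepam could elute near digoxin. Their protonated ions are at about m/z 285 and 271, however, so they cannot feed a 798.5 to 651.5 transition. They or blood lipids might suppress ionisation, but would have to affect digoxin and its nearly coeluting standard differently to bias the result. At therapeutic levels, any such effect from the benzodiazepines should be negligible.

Before sampling, digoxin can leak from muscle into blood after death, raising even femoral levels appreciably. That limits inferences about the concentration in life, but the drug you measured is really in the specimen.

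Report digoxin at 4.0 ng/mL in postmortem femoral whole blood, with your method's uncertainty, and metildigoxin as not detected. Note that this is not equivalent to an antemortem serum concentration and does not by itself establish poisoning.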